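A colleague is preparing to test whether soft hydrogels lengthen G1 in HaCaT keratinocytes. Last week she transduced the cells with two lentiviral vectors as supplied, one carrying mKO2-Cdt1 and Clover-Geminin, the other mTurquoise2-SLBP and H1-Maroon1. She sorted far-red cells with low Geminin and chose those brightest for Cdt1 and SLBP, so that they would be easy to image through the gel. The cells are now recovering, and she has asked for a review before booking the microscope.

Remake the line without H1-Maroon1, and sort it with a different gate. After checking the sites on her map, she should digest the SLBP plasmid with EcoRI, purify and religate the backbone, and sequence across the join. Adding neomycin resistance to this vector and hygromycin resistance to the other will replace far-red selection.

The fusion can reduce proliferation when stably expressed in U2OS. Evidence is sparse even there, so removal is a precaution in HaCaT, but she can time G1 fully with the other three reporters. If she wants to retain it, she should first compare growth in lines with and without it.

Her gate needs changing either way. Geminin-low cells at the top of both Cdt1 and SLBP often divide late or never, and their arrest could be mistaken for a response to soft gels. She should collect along the cycling trajectory, where G1 cells have middling SLBP and modest Cdt1. Staining a sister culture will reveal the region to avoid, marked by weak Ki67, strong p21 and large nuclei. The new line should match parental growth before it goes onto gels.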